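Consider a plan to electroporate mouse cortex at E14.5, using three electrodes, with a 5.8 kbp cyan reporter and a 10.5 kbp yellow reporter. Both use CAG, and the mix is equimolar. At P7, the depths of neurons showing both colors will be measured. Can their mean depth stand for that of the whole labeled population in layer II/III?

Start from how the cells become labeled. In this system, the larger plasmid labels later-born, superficial neurons, and the smaller labels those together with deeper ones. There are thus two main groups, double-labeled and cyan-only.

Let the double-labeled cells have mean depth D. Let the cyan-only cells make up a fraction f of labeled cells and have mean depth D + Δ. The overall mean is then

(1 − f)D + f(D + Δ) = D + fΔ.

Measuring only double-labeled cells underestimates the population's depth by fΔ. The groups overlap heavily, but Δ is about 30–40 μm. Counting more neurons does not shrink this bias, and it is already present at equal molarity.

To reduce fΔ, remove the size difference that separates the groups. Smaller DNA may travel farther through tissue, or larger DNA may enter or express less efficiently, but matching lengths largely prevents the segregation in either case.

Therefore, add 10.5 − 5.8 = 4.7 kbp of noncoding DNA to the cyan backbone, and inject both plasmids at 2 μg/μL each.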